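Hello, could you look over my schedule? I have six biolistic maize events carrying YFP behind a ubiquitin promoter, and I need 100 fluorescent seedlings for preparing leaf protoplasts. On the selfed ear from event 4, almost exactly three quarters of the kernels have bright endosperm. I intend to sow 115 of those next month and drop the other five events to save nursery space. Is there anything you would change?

Please hold on to the other five until you have seen their leaves. After bombardment, a reporter can shine in endosperm and stay off in the seedling, even with a ubiquitin promoter. Event 4's ratio does not rule that out. In wheat you would budget for losing about one seedling in ten, with the odd event failing entirely. I wouldn't assume that rate for mature maize, so here is how to get your own.

1. This week, take about thirty bright and ten dark kernels per event. Number them, record the endosperm scores, and germinate them.
2. Examine each first leaf beside a nontransgenic control, and enter the result against its kernel.
3. For each event, divide the fluorescent seedlings from bright kernels by all seedlings from bright kernels. Call this p.
4. Keep several events with high p, and sow 100/p bright kernels plus spares. Even thirty matches out of thirty leave room for about 10% failure.
5. Check leaves again before digesting them. PCR on dark seedlings will reveal silent carriers.

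Recheck expression when you advance a generation.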